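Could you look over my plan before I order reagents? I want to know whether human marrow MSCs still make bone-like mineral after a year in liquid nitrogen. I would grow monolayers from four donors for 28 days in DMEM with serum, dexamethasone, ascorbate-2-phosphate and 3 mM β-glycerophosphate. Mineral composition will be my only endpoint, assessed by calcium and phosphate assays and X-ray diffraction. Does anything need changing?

Your medium suits this question. I recommend replacing β-glycerophosphate when someone needs constant phosphate exposure, as for gene expression, because its release restarts at each feed and depends on donor and stage. I also question the 10 mM dose, which lowers the mineral's calcium-to-phosphate ratio, in all likelihood by spontaneous precipitation.

You are using 3 mM and assessing composition alone. At that dose, β-glycerophosphate gives mineral as bone-like as 3 mM sodium phosphate does, so a switch would gain you nothing.

Feed twice weekly and carry cell-free wells alongside. On day 28, fix the layers for 30 minutes in 4% paraformaldehyde in Tris-buffered saline and wash twice in that saline. Extract in 1 M hydrochloric acid for 48 hours at 37 °C, assay both ions colorimetrically, and compare the molar ratio with 1.63. Reserve unextracted wells for diffraction to identify the phase.

Labs do not all get the same results, so look at your first donor's ratio and blank wells as a local check. Go ahead and order the β-glycerophosphate.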